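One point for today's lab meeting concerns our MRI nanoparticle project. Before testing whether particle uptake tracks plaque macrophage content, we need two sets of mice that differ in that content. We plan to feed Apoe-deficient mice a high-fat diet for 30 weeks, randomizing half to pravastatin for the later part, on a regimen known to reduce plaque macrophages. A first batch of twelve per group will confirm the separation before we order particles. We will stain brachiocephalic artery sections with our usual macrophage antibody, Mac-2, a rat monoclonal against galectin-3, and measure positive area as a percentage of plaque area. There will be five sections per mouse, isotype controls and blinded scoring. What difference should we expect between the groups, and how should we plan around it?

The natural expectation is a smaller Mac-2-positive fraction with pravastatin, since the regimen reduces plaque macrophages. Randomization, blinding and isotype controls make allocation bias, scoring bias and nonspecific binding poor reasons to doubt it. Twelve mice per group should reveal a large effect, although the five sections only sharpen each animal's estimate.

What remains unmeasured is whether Mac-2 reports macrophages equally in both groups. Galectin-3 is known to be a regulated, secreted protein that varies with macrophage state and also appears in modulated smooth muscle cells. Statins are known to alter inflammatory state as well as cell numbers, so the treatment could change the marker itself.

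If pravastatin preferentially removes inflammatory macrophages carrying little galectin-3, or shifts survivors toward a reparative state rich in it, total macrophages could fall while Mac-2 area stays level or rises. A working model would then be rejected. Alternatively, suppressed expression per cell would exaggerate the separation, and particle uptake would later be compared against a false scale. None of the planned controls would detect either, because the antibody would be binding its target correctly.

In favor of the simple reading, Mac-2 stains plaque macrophages strongly, and thresholded area tolerates moderate changes in intensity. That protects against uniform dimming, but not against a shift between positive and negative populations, which is credible in advanced lesions after 30 weeks. Plaque shrinkage could also blunt a percentage, but the planned measurements already provide absolute areas, so that needs no additional work.

True macrophage content will therefore very probably be lower with pravastatin, while the Mac-2 difference is much less predictable and could be absent or reversed. The first batch should go ahead, with adjacent sections stained for CD68 and that result designated beforehand as the measure of separation. CD68 also labels some smooth muscle-derived foam cells, but it does not depend on galectin-3 expression. Particles should be ordered if CD68 clearly separates the groups, even with flat Mac-2 staining, and should wait if only Mac-2 falls.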